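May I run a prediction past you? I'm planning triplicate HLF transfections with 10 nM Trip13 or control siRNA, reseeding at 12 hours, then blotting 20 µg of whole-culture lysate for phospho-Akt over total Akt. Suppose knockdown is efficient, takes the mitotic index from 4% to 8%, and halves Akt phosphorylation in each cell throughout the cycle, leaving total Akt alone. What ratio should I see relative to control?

Let's start with what goes into the lane. We load equal protein, total Akt is unchanged, and every cell has half the phosphorylation it would otherwise have at that stage. That gives us 0.5 before we allow for the mixture of cells.

Could the extra mitotic cells shift it? Suppose they carry three times the interphase signal. The control is then 0.96 plus 0.12, or 1.08, and the depleted culture is half of 0.92 plus 0.24, or 0.58. Our ratio becomes about 0.54. If mitotic cells have no signal at all, we get about 0.48. Even a tenfold mitotic signal only takes us to about 0.63, so four extra percentage points of mitotic cells cannot plausibly create or conceal the halving. Whole-culture lysis also keeps the loosely attached mitotic cells in the sample.

Now we can go through the handling. Transfection reagent can stress cells, trypsin and detachment disturb adhesion signalling, and fresh serum stimulates Akt. These effects can be large in the short term, but both arms receive them, and the response to reseeding should have settled by a usual harvest at 48 to 72 hours. They would need to act differently on the two arms to move our ratio, and nothing here suggests that they do.

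We should therefore see phospho-Akt over total Akt at about 0.5 of control, provided the bands are within the linear range. The mitotic shift will probably move that by only a few hundredths.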